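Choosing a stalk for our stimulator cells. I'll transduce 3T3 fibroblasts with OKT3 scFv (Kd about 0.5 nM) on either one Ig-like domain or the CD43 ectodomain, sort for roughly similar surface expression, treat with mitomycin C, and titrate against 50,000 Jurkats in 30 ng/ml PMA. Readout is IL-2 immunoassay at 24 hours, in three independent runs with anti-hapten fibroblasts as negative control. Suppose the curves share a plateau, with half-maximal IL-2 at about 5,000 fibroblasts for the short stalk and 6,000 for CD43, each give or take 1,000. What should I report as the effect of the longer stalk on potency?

The ratio of your half-maximal cell numbers is 6,000 to 5,000, or 1.2. Propagating the stated errors gives about ±0.3, so the gap is within your uncertainty. If those errors are standard errors from three runs, a rough 95% interval is 0.6 to 2.5.

Because you are titrating cells, a difference in scFv per cell could offset a stalk effect. To hide a fivefold penalty, the CD43 line would need roughly four times as much ligand, assuming potency scales with density. Lines sorted for similar expression are more likely to differ by tens of percent, perhaps twofold at worst. That could explain the whole 20% gap, but is unlikely to conceal a large effect. Staining for the shared scFv or tag around the time of the assay would let you state the match.

You might also wonder whether saturation flattens the comparison. That could account for a shared plateau, but your midpoints come from the rising part of the curves, where weaker stimulators should be needed in greater numbers. PMA supplies the PKC and Ras signal, while substantial IL-2 still requires receptor-driven calcium signalling, as your anti-hapten control should confirm. Similar potency is also physically reasonable: although a long stalk should exclude CD45 less well, a subnanomolar binder may engage enough receptors for long enough to compensate.

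I would report no detectable effect of the longer stalk on potency under these conditions, with half-maximal IL-2 at 5,000 ± 1,000 versus 6,000 ± 1,000 fibroblasts, a ratio of about 1.2 ± 0.3, and the same maximum. Avoid calling it a 20% loss or exact equivalence, and limit the claim to this high-affinity scFv with PMA-treated Jurkats. Either stalk should serve for your stimulator cells.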